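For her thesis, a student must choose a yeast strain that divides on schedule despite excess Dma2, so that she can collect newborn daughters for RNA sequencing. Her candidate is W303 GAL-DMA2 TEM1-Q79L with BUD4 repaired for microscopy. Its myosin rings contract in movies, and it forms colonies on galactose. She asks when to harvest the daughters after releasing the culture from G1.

Test division with both repaired and native truncated BUD4 before choosing a strain or harvest time.

**1. Why might her candidate yield few free daughters?**

Repair can limit suppression. With excess Dma2, activated Tem1 permits septin clearance and colony formation whichever allele is present, yet timely division by cytometry returns only with the truncation. A contracted ring can leave cells joined, and colonies have days to grow.

**2. What comparison should she make?**

She needs wild type, GAL-DMA2, TEM1-Q79L and the double mutant with each allele. A BUD4 deletion is unsuitable because it permits septin clearance by itself. She should spot all eight and follow their DNA into the second cycle, adding galactose 30 minutes before release. Movies in both backgrounds should score clearance and constriction separately.

**3. How does she choose the harvest?**

She should use the background where 1C cells reappear in the double mutant but not with GAL-DMA2 alone, probably the truncated one, and harvest as they appear. Accumulating 4C means replication without separation. Her sequencing conclusions will apply to that allele.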